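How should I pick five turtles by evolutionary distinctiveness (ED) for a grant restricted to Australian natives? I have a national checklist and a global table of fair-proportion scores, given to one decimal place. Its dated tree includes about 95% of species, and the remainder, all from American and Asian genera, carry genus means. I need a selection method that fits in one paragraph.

**Best answer.** Your table mixes calculated values with ones borrowed from relatives, and borrowed values can misdescribe whatever receives them. Imputed ED can run high or low according to method, with genus means tending high. Findings vary across labs, so anyone with imputed candidates should check them on complete dated trees.

To win or lose a place wrongly, though, an imputed species must be in contention. Yours are all outside Australia, so no correction could make them eligible. Every candidate has a score from the same well-sampled tree.

Just use the published numbers. Match the table to your checklist, keep the Australian natives, sort by descending ED and take the first five. In your paragraph, cite the table and say that scores were calculated globally and then filtered by country.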